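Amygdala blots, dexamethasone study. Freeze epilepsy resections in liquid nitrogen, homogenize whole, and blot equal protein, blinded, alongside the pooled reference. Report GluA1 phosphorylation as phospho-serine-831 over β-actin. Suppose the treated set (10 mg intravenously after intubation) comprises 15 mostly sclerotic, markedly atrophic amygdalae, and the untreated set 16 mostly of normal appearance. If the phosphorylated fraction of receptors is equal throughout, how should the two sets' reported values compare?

The phospho-serine-831 band responds to the amount of phosphorylated GluA1 in the lane. The reported value is therefore the phosphorylated fraction multiplied by GluA1 per unit of β-actin. Equal fractions give equal values only if that second term also matches.

Here it is unlikely to match. GluA1 comes mainly from neurons, particularly their dendrites and synapses, whereas β-actin comes from every cell type. A sclerotic, markedly atrophic amygdala has lost neurons and become enriched in reactive glia, which supply protein and actin but comparatively little GluA1. Equal loading corrects for the smaller specimen but preserves its altered composition, and the pooled reference corrects only for variation between blots. As a rough illustration, 40% less GluA1 per unit of actin would read as 40% less phosphorylation.

Surviving neurons might upregulate GluA1 and hide some of this loss. However, they would need about two-thirds more receptor to cancel it in that example, so full compensation is unlikely in markedly damaged tissue.

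The treated set should therefore give lower values even if dexamethasone does nothing, mimicking drug-induced dephosphorylation. Phospho-serine-831 should instead be divided by total GluA1 from the same samples, which would give similar values in both sets under the stated assumption. Total GluA1 over actin, together with NeuN and GFAP, would expose the difference in composition. Because treatment largely coincides with sclerosis, attributing any remaining difference to dexamethasone would require specimens matched for pathology.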